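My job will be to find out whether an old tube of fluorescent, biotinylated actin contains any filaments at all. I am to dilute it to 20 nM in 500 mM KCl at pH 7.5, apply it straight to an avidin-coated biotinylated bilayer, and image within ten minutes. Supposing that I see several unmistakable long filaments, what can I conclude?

One might fear that they formed in the chamber, but 20 nM actin is too dilute to grow them so quickly.

I do notice a plentiful, unvaried ingredient, and those can hinder a process, as sorbitol added for osmotic balance slows lymph vessel contractions. Avidin captures actin readily at 50 mM KCl and barely at 1 M, probably through charge screening, so 500 mM may well reduce my catch.

That would mislead me if I were inferring abundance, or interpreting an empty field. But I am asked only whether any filaments exist, and missing some cannot undo seeing others. I will use the buffer as written, image in TIRF and, if those filaments appear, report that the tube contains polymerised actin.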